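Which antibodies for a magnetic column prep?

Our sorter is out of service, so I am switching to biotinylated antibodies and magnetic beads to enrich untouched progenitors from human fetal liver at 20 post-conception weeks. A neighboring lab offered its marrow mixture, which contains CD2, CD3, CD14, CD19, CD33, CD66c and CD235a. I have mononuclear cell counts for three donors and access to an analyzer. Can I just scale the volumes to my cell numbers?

Leave out CD66c and CD33 until you have measured how many stem cells they would remove. In marrow you expect CD66c on a small granulocytic fraction of CD34+ cells. In mid-gestation liver it covers a large share, perhaps more than half, and so does CD33. A column retains labeled cells whatever their potential, so you could lose much of your target and still get a clean-looking flow-through.

Here is how to test the mixture on your analyzer.

1. Take undepleted cells from each donor. Give each cocktail antibody a separate color, ideally using the same clones, alongside CD34, CD38, CD45RA, CD90 and CD49f. CD201 and GPI-80 are useful extras.

2. Block Fc receptors and define positivity with fetal fluorescence-minus-one controls. The biggest peak need not be negative. Adult blood mononuclear cells provide a brightness comparison, but tidy separation there proves nothing about fetal specificity.

3. Transform with asinh(x/cofactor), adjusting until background forms a single peak. Put equal live singlet counts from all samples into one UMAP and check that multiple donors populate the fetal clusters.

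4. Display each lineage marker over the CD34+CD38−CD45RA− cells that carry stem markers, then confirm on each donor's dot plots. Note intensity as well as percentage, since beads can capture dim cells too.

5. Compute expected loss as marker-positive phenotypic stem cells divided by total phenotypic stem cells. Restore either antibody only if that loss is negligible. Apply the same rule to commercial kits.

6. Set input to cells wanted ÷ (rarest required gate frequency × viability × CD34 purity × recovery). Count double negatives directly, as they may be the scarce group.

Support for this pattern is narrow, with no dependable percentages, and it does not establish that CD66c-positive cells engraft. Recheck doubtful staining with a titration, a look at your compensation or unmixing, and a different clone.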